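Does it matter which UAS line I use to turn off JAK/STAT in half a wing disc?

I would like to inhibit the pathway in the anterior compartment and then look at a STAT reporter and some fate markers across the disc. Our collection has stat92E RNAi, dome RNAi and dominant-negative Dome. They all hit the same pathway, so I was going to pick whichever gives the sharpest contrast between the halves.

Best answer: It matters, because the line you choose determines what the other half experiences. I would use dominant-negative Dome.

In this tissue, JAK/STAT activity holds down expression of the ligand Unpaired. Either RNAi lifts that restraint, and the excess spreads to posterior cells, whose signalling rises above normal. They can even lose notum identity and form wing tissue. The dominant-negative receptor has no intracellular domain but still binds Unpaired, so it soaks up ligand where it is expressed. You may get a gentler block, but you avoid activating the neighbours.

Choosing by contrast would reward the side effect, since a brighter posterior looks like a better knockdown. Instead, raise driver-only larvae in parallel, use the same microscope settings and subtract background. Express each half's reporter signal relative to the equivalent half of those controls. You want a reduced anterior and a posterior close to normal.

If you do use RNAi, examine upd transcripts and check the posterior for reduced mirror and ectopic Nubbin. How far the effect extends is uncertain, so plot reporter intensity against distance from the boundary before calling any region unaffected.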